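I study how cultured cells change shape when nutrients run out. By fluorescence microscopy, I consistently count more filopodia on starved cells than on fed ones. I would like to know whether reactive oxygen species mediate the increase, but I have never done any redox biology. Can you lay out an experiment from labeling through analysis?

Build the experiment around removing and supplying H₂O₂. Simply adding an antioxidant can give the wrong answer. In starved U2OS cells, 20 µM propyl gallate pushes filopodia numbers higher. The likely reason is that it behaves as a superoxide dismutase, changing poorly permeant extracellular superoxide into H₂O₂, which enters cells as the signal. Tempol could do likewise.

1. Visualize actin with LifeAct, as overexpressed fascin can itself add filopodia. Leave out antioxidant antifade supplements, which can dampen the response.
2. Wash twice and incubate for two hours in glucose-free DMEM containing 20 mM HEPES and 5 mg/mL BSA. Keep fed controls, and restore glucose in another group to distinguish glucose loss from serum loss.
3. Run the most important test by including 60 µg/mL catalase in half the starved dishes. Heat-inactivated enzyme makes a useful additional control.
4. Incubate fed cells for two hours with or without 0.2 mM H₂O₂. For cells other than U2OS, titrate to an effective, nontoxic concentration and verify that your catalase blocks it.
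5. If you include propyl gallate, apply it under fed, starved, and starved-plus-catalase conditions, with the same ethanol concentration in controls.
6. Measure number and length as separate outcomes, since either may change alone.
7. Take mean counts within each independent experiment and compute fraction inhibited = (starved − starved with catalase) / (starved − fed). Zero means no inhibition, and one means a return to the fed baseline.

You have support for H₂O₂ mediation if catalase suppresses the increase and peroxide recreates it. Since catalase stays in the medium, the relevant pool is extracellular. A gallate enhancement that disappears with catalase adds weight. If catalase fails, oxidants inside the cell remain candidates.

This guidance rests on single doses in one cell line, so determine the enhancement's size in yours. The dismutase explanation is an inference, and gallate oxidation in medium could also yield peroxide. Gallate may still inhibit responses driven by lipid radicals.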